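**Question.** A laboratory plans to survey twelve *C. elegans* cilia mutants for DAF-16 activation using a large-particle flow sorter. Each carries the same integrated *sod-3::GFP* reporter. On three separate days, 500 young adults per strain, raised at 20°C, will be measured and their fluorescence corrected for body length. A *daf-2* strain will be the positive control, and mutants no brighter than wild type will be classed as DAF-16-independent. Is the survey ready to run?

**Model answer.** The design turns the absence of one downstream event into a verdict on its upstream cause. Whenever a signal needs steps beyond the activity of interest, some true positives drop out along the way. Fungal cells that fuse normally can look fusion-defective when scored by colony formation, probably because the fused cells fail to grow.

Here the step beyond activity is switching on the *sod-3* promoter. The control shows that this happens in *daf-2* animals, but cannot vouch for cilia mutants, so the survey may undercount those using DAF-16.

There is a specific reason to revise it. Young adult *daf-10* sensory mutants induce neither *sod-3* nor *mtl-1* in whole-worm RNA, although their longevity largely requires DAF-16. For reasons unknown, they chiefly lower its repressed targets. Whether these twelve do likewise needs checking. Test dim strains by qRT-PCR for *dod-24*, *dod-17* and C32H11.4, plus the induced candidate *sodh-1*, using three biological replicates on identical bacteria and scoring each direction separately. Markers transfer poorly between mutants, so profile uncharacterized strains, and any with a flat panel, genome-wide. Resolve shared regulation by repeating the comparison in *daf-16* and *daf-12* null backgrounds, and call a phenotype DAF-16-independent only if it survives removal of *daf-16*.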